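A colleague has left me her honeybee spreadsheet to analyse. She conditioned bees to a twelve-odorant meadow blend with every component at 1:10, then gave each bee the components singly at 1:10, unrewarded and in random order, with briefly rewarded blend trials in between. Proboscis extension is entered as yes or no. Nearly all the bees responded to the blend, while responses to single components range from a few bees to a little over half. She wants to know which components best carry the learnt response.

The usual approach is to compare components at their training concentration, and its weakness is that a yes/no score can saturate. When strong odours draw extension even from weak memories, every component looks about as good as the blend. That would call for testing them all about tenfold below the weakest training concentration.

Here, though, the best component gets only a little over half the bees, the blend gets nearly all, and the others spread out below. These scores have plenty of room to differ, and no ceiling is flattening them. I will analyse the 1:10 data as they stand, without asking for further dilutions.

First I will check the intervening blend trials, retain bees that kept responding, and record how many I exclude. I will also fix one rule for choosing each bee's reference blend score before running any comparisons, using responses made before the sugar arrived.

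Next I will arrange the data with one row per bee and one column per stimulus, checking for missing entries. Because the same animals received every odour, the tests must be paired.

I will run Cochran's Q across the stimuli and, if it shows differences, compare each component with the blend by McNemar's test. With twelve comparisons, the threshold is 0.05/12, roughly 0.0042. Those tests tell me which components fall short of the blend. To ask whether components differ among themselves, I will also run Q without the blend column, and any claim that one beats another will need its own corrected paired comparison.

Then I will plot the response proportions in order, with confidence intervals. Close neighbours may remain unresolved, and I won't describe them as equally learnt just because a test is nonsignificant.

My reply will name the components that drew the most responses and explain that the order applies to this meadow blend at this concentration.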